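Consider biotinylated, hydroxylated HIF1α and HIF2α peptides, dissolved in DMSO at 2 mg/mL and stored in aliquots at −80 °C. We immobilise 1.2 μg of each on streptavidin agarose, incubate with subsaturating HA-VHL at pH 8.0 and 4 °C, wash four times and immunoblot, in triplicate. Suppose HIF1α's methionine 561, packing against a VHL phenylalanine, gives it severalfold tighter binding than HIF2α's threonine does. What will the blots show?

A peptide pulldown reports how much VHL binds the beads and stays there through washing. When binding is below saturation, a tighter peptide captures more, and slower dissociation helps it retain more through four washes. Our peptides are similar in size, so equal masses provide nearly equal amounts of bait.

Since the advantage rests on a methionine, we might wonder whether DMSO converts it to the more polar sulfoxide and spoils its packing against phenylalanine. That reaction needs strong acid, particularly with halide, or heat to proceed at a useful rate. Our stocks are frozen solid at −80 °C, and the DMSO is then greatly diluted into cold buffer at pH 8.0. We would have to oxidise a large share of the peptide to erase a severalfold advantage, and these conditions will not do that.

We therefore expect a stronger HA-VHL band with HIF1α than with HIF2α in all three replicates. HIF2α should still give a visible band, with the difference between the lanes reflecting the tighter contact made by methionine 561.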